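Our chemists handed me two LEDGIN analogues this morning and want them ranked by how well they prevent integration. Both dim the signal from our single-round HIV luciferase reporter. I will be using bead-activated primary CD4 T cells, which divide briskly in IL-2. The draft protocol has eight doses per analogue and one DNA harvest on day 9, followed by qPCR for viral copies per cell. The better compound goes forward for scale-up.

The standard day 9 harvest lets unintegrated DNA disappear, but it also measures which infected cells lasted. Cells expressing even a single-round reporter appear to be outgrown, whereas cells with silent proviruses remain. My vehicle wells could lose copies while treated wells keep theirs, so the analogue that silences best might look like the weaker integration blocker. Its curve could even slope upward. Switching assays on day 9 would not help, because the lost cells are already gone.

I will therefore harvest on day 3 and run nested Alu-LTR qPCR, normalized to a single-copy gene. I will rank the analogues by fitting those copies per cell as a fraction of vehicle.

On day 7, I will resample the same cultures and calculate retention, R, as day 7 copies divided by day 3 copies. R(dose)/R(vehicle) tells me how much waiting inflates residual integration. If it climbs with dose, I will treat late counts as persisting proviruses only.

The outgrowth explanation is inferred from few donors, so I will check retention in each donor and add days 2 and 4 if the ranking is close.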